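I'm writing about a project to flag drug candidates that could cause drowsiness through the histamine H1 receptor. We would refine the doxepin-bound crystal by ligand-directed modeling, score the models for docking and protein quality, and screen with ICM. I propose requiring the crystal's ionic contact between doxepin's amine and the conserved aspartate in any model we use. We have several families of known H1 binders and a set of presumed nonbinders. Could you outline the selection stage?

Hold off on that requirement. In H1, refined models lacking ionic contacts can match or beat the crystal at ranking binders above nonbinders. Whether your rule would lose a winner with your compounds is something you can measure.

Start with the 25 best models by normalized docking and quality scores, counted equally. Describe each by its residue-level ionic, hydrogen-bond, aromatic and hydrophobic contacts. For each pair, divide shared contacts by contacts found in either and subtract from one. Cluster those distances at roughly 0.6, and let each cluster's best scorer stand for it, even when it is alone.

Screen three representatives without the ionic contact, three models with it, and the crystal, keeping the best of three dockings per compound. An unusual pose is no guarantee of quality, so reserve half your binders and nonbinders for the final judgment. Pick group winners on the first half, then compare recovery on the reserve, with bootstrap resampling for noise.

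If the crystal leads, screen with it. If contact-bearing models win or tie, keep your requirement. If a model without the contact is ahead beyond noise, lift the requirement and try the representatives first.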